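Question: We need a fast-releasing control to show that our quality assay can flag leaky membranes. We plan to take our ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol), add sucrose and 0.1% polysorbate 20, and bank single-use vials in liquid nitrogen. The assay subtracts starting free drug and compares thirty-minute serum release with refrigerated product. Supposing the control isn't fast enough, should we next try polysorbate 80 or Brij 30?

Best answer: Your control and your product have different histories as well as different ingredients. When storage itself changes the property being measured, swapping additives may leave the real limitation untouched. Freezing crystallizes ciprofloxacin inside these vesicles, reducing the dissolved concentration that drives it out. Your supposedly leaky control will therefore read slower than good product, and you might blame a sound assay.

Neither substitute solves this. Polysorbate 80 makes the lipid agglomerate on freezing, sucrose notwithstanding, and the cause is unknown. Brij 30 freezes acceptably, as polysorbate 20 does, but both chiefly raise the starting free drug, which is exactly what you subtract. What stays encapsulated releases at about half the unfrozen rate. It is somewhat quicker with Brij 30, but still behind your refrigerated material.

Take out the freezing step instead. Prepare the control on the day from refrigerated liposomes, using 0.2–0.4% polysorbate 20 under hypotonic conditions. Measure free drug at zero and thirty minutes, express the increase as a share of the drug initially encapsulated, and choose a concentration that clearly outruns untreated product.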